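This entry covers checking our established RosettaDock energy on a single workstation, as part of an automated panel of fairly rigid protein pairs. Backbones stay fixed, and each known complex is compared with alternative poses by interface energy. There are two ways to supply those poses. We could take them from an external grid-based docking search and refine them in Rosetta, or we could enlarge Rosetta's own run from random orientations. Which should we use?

Use the external search, specifically ZDOCK. Even large random-start runs can leave deeper wrong funnels nearly empty and let a faulty energy pass.

1. Generate 54,000 ZDOCK poses. This finds stronger competitors at about 1% of the search cost, excluding refinement.
2. Refine the top 36,000 in Rosetta, because the competitors must be judged by the energy under test.
3. Superimpose the unbound monomers on the known complex and refine them 1,000 times with identical settings, so that the energies are comparable.
4. Overlay interface energy against interface RMSD to reveal populated funnels below the native.
5. Recheck such funnels with bound backbones and equal refinement effort, because either difference could have penalised the native. Fail the target if one remains clearly deeper.
6. Treat a native win as provisional, because ZDOCK sometimes misses basins, as does ReplicaDock.
7. When you need a more demanding test, run the full ReplicaDock protocol, which generally reaches lower energies and reveals slightly more funnels.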